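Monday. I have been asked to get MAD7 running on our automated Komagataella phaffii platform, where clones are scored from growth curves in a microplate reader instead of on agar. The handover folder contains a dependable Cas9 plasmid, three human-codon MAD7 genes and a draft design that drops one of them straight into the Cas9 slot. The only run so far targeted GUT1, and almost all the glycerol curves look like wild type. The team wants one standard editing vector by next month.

The reader only reports what the construct achieves, so I'll start with the map. The draft retains the C-terminal SV40 nuclear localization signal. Its success with Cas9 is no reassurance, because with MAD7 it can forfeit around nine tenths of the attainable knockouts. Changing it is my priority.

1. I'll assemble a start codon, human-codon MAD7, one signal from K. phaffii Set7 and a stop codon.

2. I'll make Set7 and SV40 versions of all three genes, giving six plasmids. Coding sequence can shift efficiency severalfold and can even change which signal is better. Buying a host-optimized gene is tempting, but it risks few colonies and no editing. Nor can I assume that a stronger promoter or doubled signal would help.

3. Every plasmid will get the developer's E. coli guide scaffold between ribozymes.

4. I'll choose two GUT1 spacers of 21 nucleotides, each next to a protospacer adjacent motif opening with three thymines, and run each across the panel. Motifs opening with cytosine hardly work, and any single guide may fail.

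5. The robot will inoculate 48 random transformants per combination into paired glucose and glycerol wells. I'll count poor growth on glycerol alone as disruption. I'll also save the transformation counts, since scarcity might indicate toxicity, though that is conjecture.

6. The leader goes on to other genes. At disruption frequency p, I need ln(0.05)/ln(1−p) clones for a 95% chance of a hit, so a frequency of one quarter would require 11 wells.

7. I'll sequence for frameshifts, because about one edit in three may preserve the reading frame.

I expect Set7 to come first, but that expectation rests on a single guide, locus and promoter, and N-terminal placement is unexplored. My own curves will decide. I'll also tell the team that Cas9 remains the safer routine tool wherever we are free to use it.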